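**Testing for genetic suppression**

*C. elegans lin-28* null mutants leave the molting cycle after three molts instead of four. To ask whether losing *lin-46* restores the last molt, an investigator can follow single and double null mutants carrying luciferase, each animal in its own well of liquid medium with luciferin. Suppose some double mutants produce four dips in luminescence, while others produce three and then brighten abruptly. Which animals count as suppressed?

Four clean dips show a restored molt, but counting dips alone understates suppression. In this double mutant in liquid, a rise replacing the fourth dip accompanies failed pharyngeal cuticle shedding. Record it as a suspected defective molt.

Because vulval bursting also brightens a well, recover these animals after the rise and match them to their traces. Examine head and vulva by differential interference contrast, alongside four-dip siblings from the same plate. Attached mouth cuticle or a torn pharynx confirms shedding failure. Score such animals as partially suppressed, with three completed molts and a defective fourth.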